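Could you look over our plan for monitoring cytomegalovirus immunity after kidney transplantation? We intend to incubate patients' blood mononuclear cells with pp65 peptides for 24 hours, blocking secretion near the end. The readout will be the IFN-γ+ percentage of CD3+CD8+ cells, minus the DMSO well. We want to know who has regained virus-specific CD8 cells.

Cut the incubation to about eight hours. Over a full day, IFN-γ from specific T cells can switch on mucosal-associated invariant T (MAIT), γδ and NK cells, and most MAIT cells fall in your CD8 gate. This happens only with peptide, so DMSO subtraction leaves it in, as does CD69 gating.

If you must keep 24 hours, gate CD3+ cells and discard TCRγδ+ and Vα7.2+CD161-high events before selecting CD8. The evidence comes from SARS-CoV-2 spike, so gauge the effect for pp65 by running both durations in several patients.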